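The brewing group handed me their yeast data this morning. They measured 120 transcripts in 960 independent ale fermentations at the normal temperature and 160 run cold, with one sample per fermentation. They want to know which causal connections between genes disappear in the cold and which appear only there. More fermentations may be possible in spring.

I can't just fit two graphs and list the mismatches, because weak shared edges will surface more easily among 960 runs. Using 160 from each is tempting, but then real warm-only edges would fade too, and that usually hurts more than the bias does. So the main decision is to resample differently for each direction.

First I'll draw 160 cold runs with replacement, many times over, and fit a network to each draw. The fraction containing an edge is its fCold.

For connections that disappear, my evidence lives in the warm data, so I want all its power. I'll repeatedly draw 960 warm runs with replacement and sort by fWarm,boot − fCold. I must warn the brewers that weak shared edges can still land on this list.

For connections that appear, my evidence lives in the cold data, and thinning the warm set can't weaken it. I'll repeatedly draw 160 warm runs without replacement and sort by fCold − fWarm,sub. I expect an AUROC equal to or better than full-size bootstrapping would give. Precision is less certain, so if they want only a few safe bets, I'll try both schemes for this list.

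To check all this, I'll simulate network pairs at 960 and 160 observations, with believable densities, effects and distributions. I'll calculate AUROC and precision-recall area per direction, for adjacencies and for oriented edges, then set cutoffs where F1 peaks. The same simulations can decide between PC and FGES. PC is a reasonable start with only 120 variables.

These scores are heuristics, supported mainly for sparse, roughly linear Gaussian networks with size ratios up to ten. My ratio of six fits, but I don't know how hidden confounders or edges that merely change strength will behave.

Any spring fermentations should be cold ones, since enlarging the smaller group comes first.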